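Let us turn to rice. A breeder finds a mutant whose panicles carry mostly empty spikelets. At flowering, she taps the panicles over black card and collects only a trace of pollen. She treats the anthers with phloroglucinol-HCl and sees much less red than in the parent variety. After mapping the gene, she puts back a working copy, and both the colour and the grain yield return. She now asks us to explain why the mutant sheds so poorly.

All her pollen observations were made outside the anther. A bare card looks the same whether grains are locked inside or died before flowering.

The pale stain tempts us to choose the first explanation, since a lignified endothecium helps anthers open. But phloroglucinol responds chiefly to coniferaldehyde residues, a small part of lignin. Anthers can lose almost all that colour, remain autofluorescent and split on schedule around aborted pollen. Restoring the gene cannot settle the matter, because it may control colour and pollen survival separately. The evidence for this is narrow and comes from Arabidopsis, so she must find out directly what happens in rice.

Have her compare at least three mutant plants with three of the parent. The first two steps matter most.

First, she should section anthers from before opening through flowering and stain them with toluidine blue. The parent tells her when the septum and stomium should break. She should follow pollen numbers throughout, because losses can come late.

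Second, she should put intact anthers in Alexander stain. Grains with cytoplasm turn purple, and aborted ones appear as crumpled green walls.

Third, she should test surviving grains for three nuclei with DAPI and germinate a fresh sample immediately, since rice pollen is short-lived.

Fourth, she should clear anthers and image the endothecium by confocal microscopy, exciting at 405 nm and collecting at 420–530 nm without changing settings. Preserved fluorescence suggests different lignin composition, which only chemistry can prove. Diminished fluorescence supports less deposition.

Fifth, she should give mutant pistils parental pollen. Failure to set seed indicates a female defect too. Reciprocal crosses between heterozygotes and the parent reveal gametophytic effects as fewer than 50% heterozygous offspring.

Only delayed or absent opening with pollen inside earns the diagnosis of failed dehiscence. If normally opening anthers hold collapsed grains, her answer is pollen abortion, and the colour is a separate finding.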